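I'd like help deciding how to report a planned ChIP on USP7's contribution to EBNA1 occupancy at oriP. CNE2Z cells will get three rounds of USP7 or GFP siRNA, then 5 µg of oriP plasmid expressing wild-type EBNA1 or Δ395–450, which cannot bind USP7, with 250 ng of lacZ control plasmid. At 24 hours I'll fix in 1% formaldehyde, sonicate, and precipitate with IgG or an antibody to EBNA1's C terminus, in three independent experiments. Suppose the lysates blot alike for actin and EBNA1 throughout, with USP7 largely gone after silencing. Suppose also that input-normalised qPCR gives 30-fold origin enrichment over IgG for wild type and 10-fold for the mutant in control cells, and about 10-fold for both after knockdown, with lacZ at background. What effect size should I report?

The informative detail is that the mutant stays at 10-fold after knockdown. If silencing USP7 generally impaired plasmid chromatin recovery or the ChIP itself, the mutant signal should fall too. Likewise, if the deletion weakened binding independently of USP7, the mutant should remain below wild type after silencing. Neither happens. EBNA1 levels match, the antibody recognises a region both proteins retain, and input normalisation accounts for plasmid amount, so the comparison is sound.

Report that USP7 increases EBNA1 occupancy at oriP about threefold, as measured by ChIP. Equivalently, knockdown lowers the wild-type signal by about two-thirds, from 30-fold to 10-fold over IgG, which is the level of the mutant that cannot bind USP7. Correcting for the mutant's response gives the same answer: (30/10)/(10/10) = 3.

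Calculate that ratio within each experiment and give the geometric mean with a confidence interval derived from the log ratios. Show all four conditions with individual replicates and the lacZ control. The remaining 10-fold enrichment indicates substantial origin binding without the USP7 interaction.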